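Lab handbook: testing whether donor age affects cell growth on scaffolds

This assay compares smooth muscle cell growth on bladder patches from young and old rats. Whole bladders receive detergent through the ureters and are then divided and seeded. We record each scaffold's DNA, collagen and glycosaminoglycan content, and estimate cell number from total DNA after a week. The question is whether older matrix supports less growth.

1. Take off every bladder's apex before pumping. Urethral outflow fills the organ, thinning the wall and depleting the very matrix you want to compare. It also leaves two to three times more donor DNA, which your assay would count as cells.
2. Keep that outlet running freely, widening it if fluid gathers, because unequal filling could mimic an age effect.
3. Check unseeded pieces against age-matched native tissue, since equal preservation across ages is unverified.
4. Subtract their DNA from seeded readings, so that leftovers do not inflate growth.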